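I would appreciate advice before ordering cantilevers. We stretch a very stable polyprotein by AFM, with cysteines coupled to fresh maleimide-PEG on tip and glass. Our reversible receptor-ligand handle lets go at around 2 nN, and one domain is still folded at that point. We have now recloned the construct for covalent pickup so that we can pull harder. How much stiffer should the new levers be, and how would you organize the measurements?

Hold off on the order, because your highest forces are more likely to fall than to rise. A new maleimide-thiol adduct has a closed succinimide ring and is comparatively weak. Tension encourages that ring to hydrolyze into a stronger, open form. Your reversible handle releases and lets the same anchors be loaded again, particularly on the tip, so your best curves probably come from anchors strengthened by use. A covalent tether goes to failure the first time you load it.

I would proceed in this order.

1. Write down every connection from cantilever to glass, and mark whether each maleimide has been hydrolyzed or stretched before. A single fresh end can set the limit.

2. Run a pilot with your present levers and deflection range. Expect a ceiling below 2 nN, and measure it, since there is no general figure for the loss.

3. If force matters most, return to the reversible handle. If you need covalent pickup, consider another anchor chemistry at both ends, a mildly alkaline incubation after conjugation, or pre-stretching below the rupture force. Validate whichever you choose, and check that the protein tolerates any alkaline step.

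4. Keep only single tethers with the correct unfolding fingerprint. Calculate loading rate as retraction speed times the slope of force against piezo displacement just before rupture. Compare medians and upper percentiles at matched rates, because the maximum creeps upward as you collect more curves.

5. Measure one construct with both untreated and pre-hydrolyzed anchors. A gain after treatment points to the closed ring. No gain suggests incomplete hydrolysis or a different weak link.

6. If your domain stays folded, claim stability only up to the forces those tethers delivered.

The evidence for the drop is limited and its mechanism is inferred, which makes step 5 worth doing.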